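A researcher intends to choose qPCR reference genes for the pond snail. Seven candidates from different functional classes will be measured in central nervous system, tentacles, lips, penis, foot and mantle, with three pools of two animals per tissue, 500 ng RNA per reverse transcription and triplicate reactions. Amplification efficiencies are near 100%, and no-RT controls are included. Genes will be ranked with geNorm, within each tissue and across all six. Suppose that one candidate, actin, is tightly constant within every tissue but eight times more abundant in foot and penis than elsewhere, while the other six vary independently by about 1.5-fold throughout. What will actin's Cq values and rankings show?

Let's convert everything to cycles. At 100% efficiency, eightfold is three cycles, while 1.5-fold is about 0.6. If actin reads, say, 18 in the other tissues, we expect 15 in foot and penis.

Could saturation hide that gap? Roughly, 500 ng of total RNA contains 10 ng of mRNA, and even abundant actin would be under a nanogram. A normal reverse transcription has nucleotides for micrograms of cDNA, so actin won't exhaust them. A Cq near 15 is also measurable well before plateau, provided the baseline window ends earlier.

Now we can work through geNorm, which averages the standard deviations of a gene's log ratios with the other candidates to give M. Let's give each of the six a rough standard deviation of 0.3 cycles. Within a tissue, pairing one with constant actin gives 0.3, whereas pairing two independent ones gives about 0.42. Actin therefore has the lowest expected M, although three pools can shuffle close ranks by chance. Across tissues, one third of the actin values shift by three cycles, giving a standard deviation near 1.45. Its M becomes about 1.5, against roughly 0.6 for the others before it is eliminated.

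Might the ranking just reflect our choice of algorithm? Pairwise methods can favour co-regulated genes over a truly constant one, but these six vary independently. Simple Cq standard deviation gives the same ordering: near zero against 0.3 within tissues, and 1.45 against 0.3 across them. Even doubling our estimate of the others' scatter leaves actin clearly worst overall.

We should see tight actin Cq values within each tissue, about three cycles lower in foot and penis. Actin should rank at or near the top within tissues, usually in geNorm's unresolved best pair, and last across all six. We can use it within a tissue, but should combine the best of the other genes for comparisons across tissues.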